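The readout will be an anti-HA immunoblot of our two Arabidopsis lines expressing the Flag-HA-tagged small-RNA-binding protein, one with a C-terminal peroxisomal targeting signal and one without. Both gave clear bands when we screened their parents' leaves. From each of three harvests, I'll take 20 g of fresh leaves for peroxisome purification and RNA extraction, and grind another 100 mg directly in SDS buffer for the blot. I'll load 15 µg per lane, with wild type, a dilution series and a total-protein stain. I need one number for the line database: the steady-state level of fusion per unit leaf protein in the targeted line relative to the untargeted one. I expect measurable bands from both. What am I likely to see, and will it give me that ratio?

The requested quantity is fusion per unit leaf protein, so the first issue is whether the blot samples both lines equally. Peroxisome purification would introduce losses and enrich only the targeted protein, but that material goes to the RNA work. The blot uses separate tissue ground directly in SDS, which dissolves peroxisomal membranes along with the others and limits proteolysis. Matrix and cytosolic protein should therefore be recovered alike.

Import might matter if it removed the epitope. However, C-terminal peroxisomal signals are not normally cleaved, unlike the N-terminal type, and the targeted parent already gave a clear band in leaves. Denaturation also removes bound RNA and partners that might hide HA. If residence in the peroxisome changes the protein's stability, that belongs in the steady-state level being measured.

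An abundant leaf protein such as Rubisco could suppress a comigrating signal. Here, though, the two fusions differ only by a short targeting signal and should run at nearly the same position against the same background, and both have already been detected in leaves. Wild type will reveal cross-reacting bands, the dilution series will establish the usable response range, and the total-protein stain supplies the right denominator without assuming a constant housekeeping protein.

Expression could have changed since the parental generation through silencing or segregation. The blot measures the present plants, however, so such a change would be part of the result, and three harvests will show how reproducible it is. Different insertion sites would prevent attributing a difference to targeting itself, but a database entry comparing these two lines makes no such claim.

I would expect a specific band of about the predicted size in each line, absent from wild type, with relative intensities that cannot be predicted beforehand. None of these concerns undermines the comparison. Go ahead as planned, calculate the stain-normalised targeted-to-untargeted ratio within the calibrated range for each harvest, and enter the geometric mean with its spread.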